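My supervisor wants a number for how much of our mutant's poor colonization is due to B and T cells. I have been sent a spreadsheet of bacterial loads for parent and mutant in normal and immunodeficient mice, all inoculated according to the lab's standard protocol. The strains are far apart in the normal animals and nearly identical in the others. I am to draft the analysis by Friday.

It is tempting to answer "all of it," but every row comes from one inoculum size. If that amount lets even a feeble strain fill the available niche in an immunodeficient mouse, my answer would greatly exaggerate immunity's share. The ceiling idea is unproven, but I can check directly whether dose changes the result.

Friday's draft will therefore propose testing both strains in the deficient host at the standard inoculum and at least one tenfold step down. I need dependable, readily measurable parent colonization. Any separation gets retested in new groups of about ten, with a complemented strain.

Normal mice must receive those same doses. Borrowing their old results for comparison with a lower dose would not measure the immune contribution. Within each host and dose, I will subtract the mutant's mean log10 load from the parent's, then test the strain-by-host interaction at each dose. Where the mutant is undetectable, I can give only a minimum gap.

Until then, I can say only that we detected no difference in deficient mice at the standard dose.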